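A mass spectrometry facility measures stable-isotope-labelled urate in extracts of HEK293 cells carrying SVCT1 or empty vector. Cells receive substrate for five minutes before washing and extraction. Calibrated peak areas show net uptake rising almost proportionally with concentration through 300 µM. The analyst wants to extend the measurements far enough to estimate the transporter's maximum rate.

Most people would first add more urate at neutrality, where it dissolves poorly, then reject pH 10 because the monoanion fraction, 1/(1 + 10^(pH − pKa₂)), approaches one half.

However, peak areas reflect transport: v = Vmax × S/(Km + S), with S representing total urate. At tracer concentration, v/S ≈ Vmax/Km. Nothing requires this slope to follow bulk speciation, and for five-minute SVCT1 uptake it is roughly unchanged at pH 10.

Therefore, compare mock-subtracted uptake at 10 µM at both pH values. If they agree and cells remain intact, extend to 1.5 mM at pH 10 and fit, reporting alkaline constants.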